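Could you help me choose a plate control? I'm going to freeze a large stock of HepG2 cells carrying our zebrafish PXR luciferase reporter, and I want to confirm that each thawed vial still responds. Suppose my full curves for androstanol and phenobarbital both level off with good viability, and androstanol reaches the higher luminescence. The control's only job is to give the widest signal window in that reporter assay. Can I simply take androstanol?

Yes, take androstanol. Reporter maxima become misleading when they are used to predict which compound will induce the most enzyme activity in zebrafish primary hepatocytes, where these two change places on testosterone 6β-hydroxylation. Your control only has to produce a large signal in the reporter itself, and your curves measure exactly that.

Choose a concentration on the androstanol plateau where the cells remain healthy. Working on the plateau keeps small dosing errors from shifting the signal much. Prepare single-use aliquots, and give each thawed batch replicate androstanol wells alongside vehicle wells containing the same amount of solvent.

Keep the seeding density, exposure time and luminescence settings the same as for your full curves, so that the values remain comparable. Divide the mean androstanol signal by the mean vehicle signal, record that fold activation for every vial, and apply your normal acceptance limits. You can write androstanol into the protocol as the plate control on the strength of those curves.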